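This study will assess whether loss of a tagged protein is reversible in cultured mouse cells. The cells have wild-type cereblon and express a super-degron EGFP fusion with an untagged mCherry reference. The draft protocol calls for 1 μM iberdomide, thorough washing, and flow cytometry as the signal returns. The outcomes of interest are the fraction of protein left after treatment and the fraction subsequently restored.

The proposed 1 μM is about a hundred times the concentration this reporter needs. Mouse cereblon's weak substrate recruitment makes generous dosing tempting, yet 10 nM works almost as fast and leaves only slightly more protein. The important difference comes after drug removal. At 100 nM and above, fluorescence increases at 3 h but declines by 6 h, despite a second wash. The protocol will therefore be amended as follows.

First, the main treatment will be 10 nM for about 6 h. Additional arms will receive 1, 3 and 30 nM, and all will be followed through recovery. The point between 10 and 100 nM at which relapse begins is unknown.

Second, cultures will be rinsed and returned to medium without drug. Controls will comprise vehicle cultures washed in the same way and cultures under continuous treatment.

Third, measurements will be made before exposure, at washout, and 3, 6 and 24 h later. Earlier samples will be added if a recovery rate is wanted.

Fourth, each sample will be scored as R = (EGFP − background)/mCherry, using geometric means from mCherry-positive events. The reported outcome will be R divided by the vehicle R.

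Fifth, the working dose will be the lowest that achieves adequate depletion with no appreciable decline from 3 h to either 6 or 24 h. Any decline will prompt a dose reduction before extra washing, and that series will not be fitted with a steadily increasing function.

At 10 nM, we anticipate roughly 70% of baseline within 3 h and a similar level at 24 h. We will not predict this from untagged EGFP's day-long half-life, which would underestimate early recovery severalfold. These expectations apply to C-terminally tagged EGFP, so any other target will need its own check of degradation and return.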